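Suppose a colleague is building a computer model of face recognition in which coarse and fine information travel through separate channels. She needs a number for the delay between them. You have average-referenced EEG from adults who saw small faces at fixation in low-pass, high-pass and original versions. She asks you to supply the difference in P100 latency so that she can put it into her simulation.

Her delay is meaningless unless both latencies belong to actual P100s. At the usual electrodes, O1, Oz and O2, the high-pass response can point negative during that period. A peak finder may then select a later rebound, and she would build that mistake into her model.

Take the timings for all three versions from PO7 and PO8. Beforehand, view each version's waveform at the usual and lateral sites, and require a positive peak in every version wherever you measure. Merging the versions can bury the inversion. It may not occur in every setup, so this is also your test of whether it occurs in yours.

Next, keep her theory from choosing your window. Depending on the lab, the high-pass P100 comes sooner or later than the others, and is bigger or smaller. Search from 60 to 140 ms, going further for all versions if any peak approaches the limit. Subtract latencies within each person, using local maxima that precede the N170.

Then tell her that overlapping activity may still shift these peaks, so the difference is no direct measure of transmission speed.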